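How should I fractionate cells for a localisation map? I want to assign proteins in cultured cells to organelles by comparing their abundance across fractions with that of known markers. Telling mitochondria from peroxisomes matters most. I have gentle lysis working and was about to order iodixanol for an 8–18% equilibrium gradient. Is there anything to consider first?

Try differential centrifugation first. Collect nine pellets at rising force, ending near 120,000 × g, plus the supernatant. Profiling needs only reproducibly different distributions, so impure pellets are fine. Your pair can separate more clearly this way, probably by size, than on that gradient, which sorts by density. Expect more trouble with peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion.

This advice rests on one human line, and labs disagree. With mouse liver, pelleting followed by denser iodixanol works well, with peroxisomes banding denser. Blot your own fractions for both organelles before committing.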